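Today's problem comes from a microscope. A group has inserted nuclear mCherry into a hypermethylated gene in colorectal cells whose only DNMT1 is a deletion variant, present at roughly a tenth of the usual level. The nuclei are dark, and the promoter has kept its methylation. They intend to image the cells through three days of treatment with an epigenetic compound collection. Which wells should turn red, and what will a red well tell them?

You might answer that only DNMT inhibitors will work, since the gene is methylated and off. With normal DNMT1, that would be a sensible bet. Here you could underestimate the response to histone-directed drugs by an order of magnitude. EZH2, EED or class I HDAC inhibitors alone can lift such a reporter about tenfold or more while its methylation stays put.

Why? DNMT1 also helps bring in repressors such as HDAC1/2, EZH2 and LSD1. A little shortened protein may keep up with methylation yet fail at recruitment. Dark nuclei cannot reveal that weakness.

So start with the allele. You know abundance is low, but find out which interaction regions are missing too.

Next, write two predictions for every drug, one for expression and one for methylation. DNMT1 inhibition should give the brightest nuclei and remove methylation. EZH2 inhibition should give a clear but weaker signal and remove none.

Third, run single-agent dose series of DNMT1, EZH2 and class I HDAC inhibitors in mutant and parental reporter cells. Start around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours. Within each line, divide treated nuclear intensity by vehicle intensity.

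Fourth, and this matters most, bisulfite-sequence the promoter before you call any red well demethylated. If methylation is unchanged, suspect chromatin-mediated derepression.

Fifth, test that suspicion with qPCR of several methylated genes and promoter ChIP. Look for H3K27me3 falling after EZH2 inhibition and H3K27ac rising after HDAC inhibition, both more strongly in the mutant.

Finally, if you want only demethylating compounds, consider counterscreening in a UHRF1 hypomorph, which responds much less to histone-directed drugs.

Keep in mind that this picture rests on one truncated allele in one cell background, and fold changes vary with locus and reporter. The recruitment explanation is a hypothesis, which you could probe by putting full-length DNMT1 back.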